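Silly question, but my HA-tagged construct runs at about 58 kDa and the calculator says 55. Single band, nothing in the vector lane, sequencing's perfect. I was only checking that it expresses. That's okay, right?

Yes, that's fine. An apparent 58 kDa for a predicted 55 is well within normal variation for SDS-PAGE. Migration depends on charge and composition as well as mass, prestained ladders are approximate, and a single HA tag adds about 1 kDa if you hadn't counted it.

With a single band, a clean vector lane and the right sequence, you've shown that it expresses. Note the apparent size for future blots and carry on.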